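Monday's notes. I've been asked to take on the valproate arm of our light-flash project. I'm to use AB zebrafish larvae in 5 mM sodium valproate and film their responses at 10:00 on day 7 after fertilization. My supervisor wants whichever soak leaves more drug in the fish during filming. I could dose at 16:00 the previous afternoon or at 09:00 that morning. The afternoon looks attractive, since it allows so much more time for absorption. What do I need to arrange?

At this dose, 6–7-day-old AB larvae contain about two-thirds less valproate after 18 hours than after one, and even the earlier level is just a few percent of the bath. So I can't count on extra time to load them further. Results vary from lab to lab, which means I need figures from our own fish.

I'll run both schedules, ending together at 10:00, and film each beside untreated siblings. I'll also film without flashes, because overnight valproate reduces ordinary swimming.

For drug levels, I need three pools of six larvae per schedule. Each gets 15 seconds in 1% bovine serum albumin and the same thorough wash, followed by liquid chromatography–tandem mass spectrometry calibrated in larval extract. A dipped-and-washed group will show surface residue. I'll log health, final pH and bath concentration, and repeat after fixing any problems.

Reading this over, my benchmate asks, "Is morning dosing certain to give you more?"

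No, it isn't certain in our setup. I'll pencil in 09:00, adopt it if the overnight level is lower, and use 16:00 if the level holds or rises.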